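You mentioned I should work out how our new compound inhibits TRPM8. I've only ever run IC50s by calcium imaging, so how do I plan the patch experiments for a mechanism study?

Start by asking whether the compound shifts voltage-dependent activation, since many TRPM8 antagonists push it towards positive potentials, opposing menthol and cold.

Record whole-cell from your imaging line, using a CsCl internal with 5 mM EGTA and 2 to 4 mM MgATP, and calcium-free saline to limit desensitization. Hold temperature steady near 25 °C and compensate series resistance by about 70%. Activate with 100 µM menthol, ramp from -100 to +100 mV every five seconds, and get an IC50, onset and washout, with matched vehicle runs for rundown.

Next, near the IC50, apply 100 ms steps from -100 to +160 mV and compare activation curves in five or six cells. A rightward shift with faster deactivation suggests gating modification. Voltage-dependent inhibition of instantaneous tails after a fixed prepulse points towards pore block, especially for a charged compound.

Then run menthol curves, roughly 10 µM to 1 mM, at three inhibitor concentrations. Parallel shifts fit competition, although allosteric inhibition can look identical, so locating the site needs mutants. Test cold too, to see whether inhibition depends on the stimulus. Avoid icilin here because it needs calcium.

If rundown is troublesome, switch to perforated patch, which better preserves PIP2. If inhibition is much weaker than in imaging, check for dye interference or an indirect action.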